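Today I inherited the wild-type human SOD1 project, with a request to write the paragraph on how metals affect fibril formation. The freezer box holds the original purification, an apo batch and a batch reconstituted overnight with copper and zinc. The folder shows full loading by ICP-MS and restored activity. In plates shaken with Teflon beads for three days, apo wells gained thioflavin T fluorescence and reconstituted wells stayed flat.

I need to count free thiols in all three batches before interpreting anything. A night with copper could have oxidized cysteines without affecting either quality check. I'll use 0.5 mg/ml protein, 3 mM freshly dissolved 5 kDa maleimide-PEG and 1% SDS at pH 7, allow three hours at 37 °C, and run a gel. If reconstituted chains shift less than the original ones, I'll look for +32 or +48 Da, then reduce, remove the reductant and relabel.

I also need a control that never went through reconstitution. I'll measure the original purification's metals and shake it beside the reconstituted batch at 37 °C, pH 7, with 0.1 M TCEP and a bead. I expect it to lag roughly 10 to 35 hours. Then I'll strip some reconstituted protein and retest it.

If thiols survive and aggregation returns, I can credit binding. Otherwise, I'll compare original with apo and give actual occupancy, remembering that oxidation's role is only correlational. For now, I'll write that fluorescence did not increase over three days, and that binding and modification remain undistinguished.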